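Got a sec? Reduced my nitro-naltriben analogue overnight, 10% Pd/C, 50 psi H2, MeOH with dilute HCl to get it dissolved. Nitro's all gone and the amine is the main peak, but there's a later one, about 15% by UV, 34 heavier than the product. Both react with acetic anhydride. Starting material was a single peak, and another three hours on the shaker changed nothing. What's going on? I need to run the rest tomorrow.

That's very likely your amine with a ring chlorine from the HCl, which can happen despite the reducing conditions. That gives +34 and an amine that still acetylates, whereas over-reduction would give +2. Look for a 3:1 isotope pair two mass units apart in positive mode to confirm it. The site is uncertain, but probably C-1 or C-2 of the phenol ring, which would leave a one-proton NMR singlet for that ring. Chloride can also attack at the hydroxylamine stage, ortho or para to nitrogen.

Tomorrow, replace the HCl with a few equivalents of acetic acid in MeOH, adding more as cosolvent if needed. If your starting material is a hydrochloride, free-base it first. Avoid substituting sulfuric acid, which can give methoxy or hydroxy products from the hydroxylamine. Use fresh catalyst at 10 to 20 wt% and shake hard so that intermediate doesn't accumulate. Raney nickel with about 8 equiv hydrazine, added dropwise in ethanol, is a quicker alternative (vent the gas and keep the pyrophoric catalyst wet). Try 20 mg first, and add HCl only after filtering if you want the salt.

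You may be able to rescue today's batch, since aryl chlorides hydrogenolyze much better with base. Free-base it and resubmit a little with fresh Pd/C and 2 to 3 equiv triethylamine, watching by LC-MS for over-reduction. Failing that, use reverse-phase prep before the next step, as both amines will couple.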